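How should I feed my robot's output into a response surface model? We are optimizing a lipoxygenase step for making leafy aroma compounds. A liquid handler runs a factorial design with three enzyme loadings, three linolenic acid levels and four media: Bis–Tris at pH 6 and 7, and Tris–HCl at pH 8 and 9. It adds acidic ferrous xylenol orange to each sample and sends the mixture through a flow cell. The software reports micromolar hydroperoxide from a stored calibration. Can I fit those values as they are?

First have the robot run a separate standard series and blank in each of your four media, drawn from the reaction reservoirs at the same final strength. The color produced per unit of hydroperoxide depends on the sample's buffer and pH, even with acid in large excess. One pH unit in Tris can change it by half or more. Your stored calibration would pass that change to the model as a convincing pH effect, and neither randomization nor replication would remove it.

Give the standards the same mixing ratio, development time and flow cell as the samples. Export raw absorbances and fit the linear region for each medium. Include no-enzyme controls for every medium and substrate level, then calculate:

concentration = (sample absorbance − matching control absorbance) / slope for that medium.

Fit your surface to these values. If you use cumene hydroperoxide standards and need true yields, also multiply by (cumene slope / product slope), measured under your conditions.

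The buffer effect has little published support beyond cumene hydroperoxide, so send a known amount of your actual product through the instrument in all four media as a check.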